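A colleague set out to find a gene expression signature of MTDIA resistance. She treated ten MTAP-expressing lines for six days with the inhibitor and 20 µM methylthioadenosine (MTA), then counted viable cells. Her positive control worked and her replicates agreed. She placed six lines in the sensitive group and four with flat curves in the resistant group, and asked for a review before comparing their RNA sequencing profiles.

An MTAP inhibitor's IC50 can go from unmeasurable at six days to nanomolar at twelve, whatever the positive control does. Early MTAP upregulation is one unproven explanation. Her signature could therefore describe response speed instead of resistance. Before grouping, she should run at least 12 days with 20 µM MTA, replenishing medium and compounds every two days and replating to sustain growth. Every four days, she should calculate IC50s against MTA-only controls, allowing for discarded cells, and extend the run if they are declining. Only persistently flat lines belong in her resistant group.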